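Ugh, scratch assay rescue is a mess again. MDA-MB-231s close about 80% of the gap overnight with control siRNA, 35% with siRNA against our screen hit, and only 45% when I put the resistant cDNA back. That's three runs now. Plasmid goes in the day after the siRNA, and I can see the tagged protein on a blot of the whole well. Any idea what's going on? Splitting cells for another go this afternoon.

My bet is that too few cells get the plasmid. Your rescue recovers about a fifth of the lost closure, which would fit roughly 20% transfection, and a whole-well blot can't show that.

When you split today, seed a spare coverslip, transfect as usual and stain for the tag. If only a minority are positive, make a stable lentiviral pool, or co-transfect GFP and sort. For a quicker answer, track GFP-positive cells against their negative neighbours. Give the control and knockdown wells empty vector too, since a second transfection can itself slow closure.

If most cells are positive, try less DNA or an untagged construct, as overexpression or the tag may impair function. If your hit has an obligate partner, try co-expressing it, with a partner-only control, since the endogenous supply may be too small to keep the added protein soluble and active. Also order two independent siRNAs, because if neither slows closure despite good knockdown, your original phenotype is probably off-target.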